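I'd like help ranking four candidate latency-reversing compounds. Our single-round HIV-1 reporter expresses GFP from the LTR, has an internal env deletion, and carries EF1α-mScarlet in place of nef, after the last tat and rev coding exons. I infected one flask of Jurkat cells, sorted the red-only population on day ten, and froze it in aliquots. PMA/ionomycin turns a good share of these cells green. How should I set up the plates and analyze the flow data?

An ordinary dose-response experiment will do. Dual-color reporters can make good compounds look ineffective when the constitutive cassette lies between the tat/rev coding exons, where it can deplete Tat and Rev. Yours lies beyond those exons, so that cause is absent, and the cells respond to routine stimulation. Inoculum also affects the latent fraction, but all your wells come from one infection. Go ahead with the cells you have.

1. Thaw an aliquot, let it recover, and seed equal cell numbers from one well-mixed suspension.

2. Test each compound at about eight concentrations in threefold steps, in triplicate, keeping the solvent concentration constant. Put vehicle and PMA/ionomycin wells on every plate.

3. Read at 24 and 48 hours with a viability dye. Use uninfected and single-color cells to set gates, and include compound-treated uninfected cells to catch fluorescence from the compounds themselves.

4. Among live single cells, calculate the active fraction, A, as double-positive cells divided by all mScarlet-positive cells.

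5. Express each response as 100 × (A for compound − A for vehicle) / (A for PMA/ionomycin − A for vehicle), using controls from the same plate.

6. Fit a four-parameter logistic curve and report the EC50 and maximum response alongside viability. If a curve never levels off at tolerated concentrations, report the response at the highest tolerated one.

7. Repeat on three separate days with fresh aliquots. Rank the compounds by reproducible activity at concentrations that leave the cells healthy.

Findings on cassette position vary among laboratories, and no position is guaranteed to be neutral, so check that the PMA/ionomycin wells keep responding with each thaw. Provided they do, read a flat curve as a compound that is inactive under these conditions. The ranking describes a Nef-deficient reporter in a T cell line, so confirm the best candidates in primary cells.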